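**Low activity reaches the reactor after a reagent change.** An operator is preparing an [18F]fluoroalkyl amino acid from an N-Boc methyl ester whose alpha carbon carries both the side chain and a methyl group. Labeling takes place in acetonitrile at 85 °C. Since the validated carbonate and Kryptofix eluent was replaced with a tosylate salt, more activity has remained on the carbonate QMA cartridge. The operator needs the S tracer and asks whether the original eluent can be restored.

Restore the original eluent. Basic labeling conditions threaten configuration when an amino acid ester has a proton on its alpha stereocenter, and in that case the choice of protecting groups becomes the priority. Here the alpha carbon is fully substituted. It has no proton to lose and cannot racemize through an enolate, so the N-Boc methyl ester can stay.

Treat the fault as an ordinary fluoride recovery problem.

1. Fit a fresh cartridge and condition it according to the validated procedure.
2. Prepare fresh carbonate and Kryptofix eluent, checking its volume and water content.
3. Trap and elute the fluoride. Divide eluted activity by trapped activity, correcting both to the same time, and compare the recovery with earlier batches.
4. If recovery remains low, inspect the lines and valves for leaks or incomplete delivery, and check the flow rate.
5. Dry, label, deprotect, and purify as before.

Release the product on its normal quality tests. No additional precautions against racemization are needed.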